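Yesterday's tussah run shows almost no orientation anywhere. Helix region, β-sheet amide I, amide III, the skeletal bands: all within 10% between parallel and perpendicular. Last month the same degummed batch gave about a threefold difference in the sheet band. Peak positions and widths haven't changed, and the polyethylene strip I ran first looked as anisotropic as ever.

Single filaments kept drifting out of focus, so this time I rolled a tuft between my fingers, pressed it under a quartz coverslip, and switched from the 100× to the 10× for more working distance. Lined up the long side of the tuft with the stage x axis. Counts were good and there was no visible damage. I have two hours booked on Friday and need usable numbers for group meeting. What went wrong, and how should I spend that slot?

Rolling the tuft almost certainly tangled the filaments, and the 10× then averaged over many directions, with scattering between filaments further scrambling the polarization. The tuft's long side says little about the filaments within it. Your unchanged peaks and normal polyethylene suggest that the silk and instrument are fine.

Before Friday, mount six to eight single filaments from unrolled stock, just taut, and tape or glue both ends onto quartz. Keep the free length to a few millimeters to stop the drift, and let them settle overnight. Check that each goes dark along its length between crossed polarizers.

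- Spend 15 minutes on calibration and the polyethylene.
- Take 20 minutes to measure one filament with the 100× and last month's settings, looking for roughly threefold in the sheet band.
- Use 70 minutes for about five filaments, with two spots each if time allows. Record parallel, perpendicular, then parallel again, rejecting spots where the repeat differs by more than about 10%.
- Keep 15 minutes for repeats.

If focus still wanders, use a 50× long working distance objective and note the change. If single filaments also look isotropic, check the polarizer and analyzer settings, then try last month's mount if you have it. For group meeting, report the mean and standard deviation across filaments, leaving out the tuft data.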